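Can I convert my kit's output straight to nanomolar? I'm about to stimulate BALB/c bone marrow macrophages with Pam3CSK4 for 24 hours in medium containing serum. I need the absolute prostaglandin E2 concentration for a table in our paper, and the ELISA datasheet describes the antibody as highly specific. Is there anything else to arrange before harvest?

Arrange a cross-check before converting anything. For this cell type and stimulus, an ELISA marketed as specific can return notably more PGE2 than liquid chromatography with tandem mass spectrometry (LC-MS/MS). Detection of related lipids or a calibration difference could be responsible. Reports from different labs are mixed, so find out what your kit does.

Snap-freeze paired aliquots of three or four stimulated supernatants, one for each assay. Ask the facility to add 2.1–2.9 ng of PGE2-d4 per 1 mL before extraction, separate PGE2 from its same-mass relative PGD2, and quantify the PGE2/PGE2-d4 ratio using standards in the same run.

Don't assume the instrument wins, because a head-to-head accuracy test is lacking for these samples. Give both assays supernatant from stimulated cells treated with indomethacin, plain and spiked with verified PGE2 at roughly your sample concentration. A missed spike means recalibrating that assay with verified PGE2 in your medium and trying again.

With both spikes correct, matching sample values let you keep the kit. If the kit still reads consistently high, fill your table with the LC-MS/MS values.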